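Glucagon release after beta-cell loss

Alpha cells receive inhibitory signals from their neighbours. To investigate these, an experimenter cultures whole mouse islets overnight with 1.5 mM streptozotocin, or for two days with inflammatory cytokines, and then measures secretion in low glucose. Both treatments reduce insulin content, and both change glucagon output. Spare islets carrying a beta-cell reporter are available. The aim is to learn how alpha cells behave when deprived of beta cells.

Interpreting glucagon requires living alpha cells, and neither treatment guarantees them. Cytokines kill non-beta cells too. Streptozotocin, despite its GLUT2-dependent uptake, spares them only narrowly: expect selectivity near 1 mM over 16 hours, but almost complete killing at 1.5 mM. Because supporting evidence is limited, titrate locally.

Analyse dispersed islets plus their medium by viability flow cytometry. For beta and non-beta cells separately, divide the living percentage of all cells, including dead ones, by its vehicle value. Study secretion only where beta survival drops and non-beta survival remains near one, confirming alpha cells by glucagon staining.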